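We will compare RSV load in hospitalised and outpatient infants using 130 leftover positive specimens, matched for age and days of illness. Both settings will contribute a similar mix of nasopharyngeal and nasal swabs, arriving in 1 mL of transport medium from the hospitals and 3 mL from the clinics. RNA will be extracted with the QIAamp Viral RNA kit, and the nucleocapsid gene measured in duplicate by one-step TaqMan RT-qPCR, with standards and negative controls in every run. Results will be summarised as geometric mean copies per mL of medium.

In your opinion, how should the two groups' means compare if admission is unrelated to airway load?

The hospital group's geometric mean should be about three times the outpatient mean, even if airway loads are identical.

A swab releases its virus into whatever volume is in the tube. The same material gives one third of the concentration in 3 mL that it gives in 1 mL, and extracting equal aliquots carries that difference into the PCR. The expected gap is about 0.48 log10, or 1.6 cycles.

Swabs also vary in how much material they collect and how well it survives transport. With a similar mix of swab types, that should mostly add scatter, unless one setting consistently samples or stores them differently. Medium volume, however, follows admission status exactly, so it will not average out over 130 specimens. Matching, duplicates and standards cannot remove it, because the assay is correctly measuring a more dilute sample. A threefold gap could be statistically significant at this sample size and be mistaken for a link between load and severity.

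The correction needs no extra laboratory work. Multiply each concentration by its original medium volume, 1 for hospitals and 3 for clinics, and compare geometric mean copies per swab. On that scale, the ratio should be near one, within sampling error, if admission is unrelated to load.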